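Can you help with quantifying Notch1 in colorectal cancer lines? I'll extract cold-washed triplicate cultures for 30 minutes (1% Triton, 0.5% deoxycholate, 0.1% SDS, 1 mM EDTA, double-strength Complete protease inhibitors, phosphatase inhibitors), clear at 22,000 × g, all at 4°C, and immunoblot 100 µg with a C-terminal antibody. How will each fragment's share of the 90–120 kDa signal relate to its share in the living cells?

Picture a Notch1 molecule at harvest. It is most likely the furin-generated transmembrane subunit, near 120 kDa, with fewer molecules present as the shorter S2 product or released intracellular domain. The cold wash quickly slows both its cleavage and its turnover.

Next it meets EDTA, which can strip the calcium that keeps its S2 site covered. On warm, intact cells, that triggers activation within minutes. Here, though, detergent arrives simultaneously at 4°C. EDTA also inhibits the zinc-dependent ADAM proteases, and these detergents disrupt gamma-secretase, so the exposed receptor should stay uncut.

During the 30-minute wait, could released lysosomal proteases clip it into new fragments? They would have to convert an appreciable fraction while cold, diluted and facing double-strength inhibitors, which is unlikely. At the spin, a nuclear fragment could sediment with chromatin, but this detergent mixture generally extracts the intracellular domain well, so any loss should be modest.

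Each fragment's share should therefore approximate its share of those C-terminal fragments in the living cells, provided the bands resolve and 100 µg does not saturate detection. To assign a band specifically to activated Notch1, use a Val1744 cleavage-specific antibody.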